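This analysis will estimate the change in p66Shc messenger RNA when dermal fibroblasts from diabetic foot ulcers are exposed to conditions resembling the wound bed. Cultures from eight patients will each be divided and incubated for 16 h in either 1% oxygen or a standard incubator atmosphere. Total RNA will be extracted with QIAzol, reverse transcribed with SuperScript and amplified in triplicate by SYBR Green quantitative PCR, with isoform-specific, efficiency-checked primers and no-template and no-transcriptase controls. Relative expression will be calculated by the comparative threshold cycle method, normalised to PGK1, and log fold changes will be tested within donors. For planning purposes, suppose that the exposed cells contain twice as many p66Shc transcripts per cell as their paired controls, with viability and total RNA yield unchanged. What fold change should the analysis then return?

A fibroblast moved into 1% oxygen experiences a gradual fall in oxygen as its medium equilibrates. Its prolyl hydroxylases slow, HIF-1α accumulates, and within hours it increases transcription of glycolytic genes. PGK1 is a classic direct HIF-1 target, so by 16 h the reference transcript has been accumulating alongside p66Shc.

The comparative method returns the target's fold change divided by the reference's. Even a 1.5-fold rise in PGK1 would shrink a true doubling to 1.3, and a roughly two- to fourfold rise is plausible here. Diabetic cells may have a blunted hypoxic response, but are unlikely to have none. Pairing, efficiency checks and unchanged total RNA offer no protection.

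At harvest, the cell meets room air and degrades HIF-1α within minutes. PGK1 messenger RNA persists for hours, however, so brief handling will not reverse the induction.

The analysis should therefore return roughly 0.5 to 1 instead of 2, suggesting no change or a decrease, with the exact value depending on PGK1 induction. Recovering the doubling requires references verified as stable in these hypoxic cells, with RPLP0 and TBP as candidates, or normalisation to equal RNA input with an external spike-in.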